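Nine bases of neighbouring DNA may be all that a mobile genetic element carries to its new home. A search demanding thirty bases misses such transfers, although comparison with the parent element can identify them.

Likewise, a drug site tagged by a light-activated probe is often accepted only if excess drug prevents tagging. Real sites can fail, possibly because the probe binds more tightly. Both rules demand something that true cases can lack.

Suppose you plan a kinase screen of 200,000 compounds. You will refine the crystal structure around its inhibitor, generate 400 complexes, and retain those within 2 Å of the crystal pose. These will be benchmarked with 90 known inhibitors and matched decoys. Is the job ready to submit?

Your cutoff, like the length and competition rules, dismisses candidates untested. Its casualties would be pockets shaped around unusual poses, which may suit other inhibitors once emptied. You could lose your best model unknowingly.

In class A G protein-coupled receptors, pose fidelity does not reliably predict screening performance: flipped poses can win, and near-native ones can lose to the crystal. For kinases this is a suspicion, so we advise a check. Drop the cutoff, keep about 25 complexes by combined docking and protein-quality score, and cluster their interaction fingerprints, which record residue contacts. Benchmark each cluster's best scorer, singletons included, beside the crystal, and see whether your cutoff would have excluded the winner.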